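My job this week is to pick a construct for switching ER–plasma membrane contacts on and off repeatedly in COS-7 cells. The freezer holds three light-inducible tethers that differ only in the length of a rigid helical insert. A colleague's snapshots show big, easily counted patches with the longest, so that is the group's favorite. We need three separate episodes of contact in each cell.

I should test the shortest tether first. Longer rigid inserts make contacts form faster and grow larger, but they also clear more slowly and leave more behind, opposite to what local concentration would suggest. Those big patches could blur my episodes together.

At matched expression and illumination, I'll pulse once, follow contact area under non-activating light and fit an exponential with a free plateau. I'll compare half-times and (plateau − baseline)/(peak − baseline), since I need the size of the penalty in our cells. Each further pulse waits until baseline returns.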